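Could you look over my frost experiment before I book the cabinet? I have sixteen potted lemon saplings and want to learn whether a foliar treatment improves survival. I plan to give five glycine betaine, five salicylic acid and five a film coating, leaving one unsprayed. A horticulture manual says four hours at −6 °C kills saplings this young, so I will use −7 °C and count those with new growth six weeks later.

The most useful change is to test one spray on eight trees and keep eight as controls. The manual's figure could come from a single sapling, and one degree colder may still leave plenty alive. Under your current layout, three useless sprays could all look successful.

1. Trace how many untreated trees support the figure. If all n died, survival may still reach 1 − 0.05^(1/n) at one-sided 95% confidence, or 63% for three trees. Without many recent deaths in your own cabinet, assume some controls will recover.
2. Choose your most promising spray, allocate trees randomly, and give the controls the carrier alone. Freeze them together in mixed positions.
3. Accept that eight per group reveals only a very large benefit. To separate 90% survival from 50%, you would need roughly 26 in each.
4. Decide now how to score browning under the bark, and examine both groups, because new shoots can conceal damage.
5. Compare survival with Fisher's exact test and report both counts. If chance could readily explain the gap, say that the experiment cannot tell whether the spray helps.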